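A process often works best at moderate intensity, with new troubles appearing beyond that. I met this today in reading about the plasma lipid sphingosine 1-phosphate. Gentle centrifugation leaves platelets that inflate its level, and a moderate spin removes most of them. A long, hard spin raises the level slightly again, possibly through release from packed red cells.

Then I met it in ketone labelling for mass spectrometry of natural organic matter. An intermediate dose of reagents works best, and a great excess, for unknown reasons, looks much like an underdose. In both cases, someone who tried only the two ends would miss the setting that works.

That bears on our next experiment.

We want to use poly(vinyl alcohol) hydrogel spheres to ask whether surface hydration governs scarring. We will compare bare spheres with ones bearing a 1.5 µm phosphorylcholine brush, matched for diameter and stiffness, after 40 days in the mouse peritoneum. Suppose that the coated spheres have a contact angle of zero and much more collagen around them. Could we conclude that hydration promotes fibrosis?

We too would be sampling only the ends, with no treatment and a great deal of it. Brush growth is our spin or reagent dose, and whatever else heavy growth does would be charged to hydration. We could report a steadily harmful trend and miss a benefit in between.

So we could not conclude that. Micrometre brushes roughen this gel severalfold, which is probably why they can provoke more fibrosis than no coating. Chains of about ten units keep it smooth and can prevent encapsulation, although the contact angle scarcely changes.

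I will add spheres grafted with 500 mM monomer and 50 mM sacrificial initiator, check them for surface phosphorus, and measure roughness on every group with the same settings. The new spheres must be no rougher than the bare ones. I will then report capsule thickness and collagen against roughness as well as wetting.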